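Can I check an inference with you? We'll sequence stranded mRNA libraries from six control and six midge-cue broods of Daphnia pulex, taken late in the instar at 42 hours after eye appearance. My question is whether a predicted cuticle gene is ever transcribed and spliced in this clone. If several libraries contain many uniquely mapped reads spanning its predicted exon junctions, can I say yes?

You are sampling by the clock close to a developmental transition, where animals of one age may differ considerably in state. Such differences mislead when a conclusion rests on relative amounts between groups. Daphnia broods can sit in different molt sub-stages, so a lag among treated broods could make a cuticle gene look repressed. A claim about regulation by cue would call for phase matching with kkv and nvd1.

Your claim is only that the transcript exists. Molt phase may well determine which libraries contain most of it, but cannot produce spliced reads from a gene that is never transcribed. So yes, that result would answer your question. Keep all twelve libraries, run your usual splice-aware alignment, and report the junction support.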